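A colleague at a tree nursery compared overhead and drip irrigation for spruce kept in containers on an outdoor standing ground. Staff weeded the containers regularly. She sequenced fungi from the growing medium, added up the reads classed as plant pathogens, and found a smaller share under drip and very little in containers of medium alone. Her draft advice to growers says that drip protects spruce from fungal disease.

The advice is premature, because that total could mostly reflect one parasite of mosses or liverworts. These often outlast weeding, and treeless containers differ too much in shade and moisture to identify a host. She should rank taxa by their contribution to the irrigation difference, look up the leaders' hosts, and compare effect sizes with and without them. If spruce pathogens carry the difference, protection is worth testing. If a moss specialist does, she has no clear evidence about spruce. That possibility is thinly documented, so she should sequence the plants' tissues separately.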